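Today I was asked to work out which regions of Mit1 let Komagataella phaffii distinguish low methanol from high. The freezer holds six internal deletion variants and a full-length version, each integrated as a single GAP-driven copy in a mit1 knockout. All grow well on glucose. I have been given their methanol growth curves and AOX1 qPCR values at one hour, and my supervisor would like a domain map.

The map depends on the full-length strain behaving normally, and I doubt that it does. Native MIT1 shoots up on methanol, and one GAP copy won't match it. My reference probably has weak target expression and slow growth already. A slightly unstable variant could then look as though it had lost a sensing domain.

Adding copies is only a partial answer. Two can bring growth back without the normal concentration response, which is the very property I am mapping. So the variants need rebuilding under the MIT1 promoter. To learn what the existing set is still good for, I'll do the following.

1. I'll compare full-length GAP strains with one, two, and perhaps three confirmed copies against the knockout complemented under the native promoter.
2. I'll take RNA on glucose and each hour for four hours on methanol, for MIT1, AOX1, DAS, and FLD1. ACT1 will be the reference gene, and the glucose-grown control will calibrate all strains. The one-hour values I was given could flatter cells that began with Mit1 already made.
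3. I'll compare transcripts after two to three hours at 0, 0.01, 0.1, and 1% methanol, looking for the control's AOX1 and DAS maximum near 0.1%.
4. I'll give growth several days, with late samples timed from a pilot of each strain.
5. I'll assay formaldehyde alongside, using supernatant and Nash reagent 1:1, 30 minutes at 30°C, and absorbance at 410 nm. Samples get diluted to fit 0.04–0.2 mM standards. A spike that clears is ordinary, a plateau suggests imbalance, and nothing in a stalled flask suggests little oxidation. I can't assume that formaldehyde causes any slow growth.
6. For questions about growth alone, I'll accept the lowest dosage matching control growth and clearance. For the map, I'll run the methanol series on the native-promoter variants.

The evidence behind these expectations covers only a few strains in batch culture, so I need to see the size of the gap in ours before assigning any domain.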